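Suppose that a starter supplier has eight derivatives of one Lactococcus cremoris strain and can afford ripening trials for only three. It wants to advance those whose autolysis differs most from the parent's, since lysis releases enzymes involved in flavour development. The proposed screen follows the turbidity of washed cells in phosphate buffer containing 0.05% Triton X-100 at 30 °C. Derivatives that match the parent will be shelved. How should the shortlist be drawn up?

A screen used to discard candidates must give their differences a chance to appear. In some closely related lactococci, strains that match in Triton, and barely lyse in plain buffer at 30 °C, separate in plain buffer at 37 °C. Whether these derivatives behave that way is unknown, so test them before shelving any.

Prepare at least three independent exponential-phase cultures of each strain, including the parent. Wash them in 50 mM potassium phosphate, pH 7.0, and adjust to an OD600 of 0.7. Test each with and without 0.05% Triton at both 30 and 37 °C, reading every 15 minutes. Express lysis as 100 × (1 − ODt/OD0), using blank-corrected readings at time t and time zero. If capacity allows only one condition, choose detergent-free buffer at 37 °C.

Rank departures from the parent within each condition, counting only those that stand clear of culture-to-culture variation. Keep a derivative eligible even if plain buffer alone distinguishes it. Then send the three clearest candidates to ripening trials to learn how they behave in cheese.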